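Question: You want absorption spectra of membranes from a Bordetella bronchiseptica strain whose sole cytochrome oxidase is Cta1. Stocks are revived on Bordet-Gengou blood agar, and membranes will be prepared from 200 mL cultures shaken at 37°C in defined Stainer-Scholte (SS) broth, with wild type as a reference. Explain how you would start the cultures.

Model answer: The inoculum is raised under one set of conditions and expected to perform under another. Living cells do not reset when moved, so being alive is no guarantee of being ready. Mouse melanoma cells from crowded dishes form tumours poorly despite high viability, probably because they have entered a slower-growing state.

Here the relevant past is the blood plate, and ignoring it would leave no mutant membranes to examine. Although the general principle could not predict it, this strain is known to fail in SS broth when picked from Bordet-Gengou, and to grow at nearly the wild-type rate when picked from SS agar. The reason is unknown.

I would allow it 72 hours on Bordet-Gengou, starting wild type a day later. I would then restreak both on SS agar containing the broth's supplement, check daily over roughly two to three days, and start each broth from a single SS colony.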